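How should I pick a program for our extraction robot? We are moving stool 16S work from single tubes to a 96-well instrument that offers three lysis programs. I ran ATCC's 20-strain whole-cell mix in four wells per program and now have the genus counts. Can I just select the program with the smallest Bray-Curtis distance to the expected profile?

Run another supplier's whole-cell mock through every program first, at least in duplicate. The ATCC product can yield roughly five times its nominal *Bacillus* share with otherwise good methods, so your winner might simply be poor at recovering *Bacillus*. Compare both mocks with their copy-number-adjusted expectations. If all programs severely distort one alike but recover the other within about threefold, report the first and rank on the second. Don't tune lysis towards the anomalous label. Evidence across protocols is thin, and this comparison will show whether your robot is affected.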